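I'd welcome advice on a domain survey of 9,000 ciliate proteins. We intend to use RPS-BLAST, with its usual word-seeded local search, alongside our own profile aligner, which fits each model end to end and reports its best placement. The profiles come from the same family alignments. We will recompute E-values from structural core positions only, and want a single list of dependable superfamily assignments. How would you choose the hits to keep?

Your final score will be applied to candidates that reached it by different routes. A search that discards unpromising matches early tends to leave errors that already resemble real matches. One that reports its best attempt regardless leaves plenty of obvious failures. Equal scores afterwards need not mean equal rejection of errors.

RPS-BLAST is your selective route, so I suspect that a common cutoff would pass a larger share of its wrong hits, and you would overestimate how well you had cleaned that list. I can't give you the size, or guarantee the direction, for these programs.

The suspicion comes from HMMER. After rescoring on fold-critical residues, wrong-superfamily hits look more significant from HMMER3 local than from HMMER2 glocal, and HMMER3 needs a cutoff some 100 to 1,000 times stricter. Selection probably contributes, but it hasn't been separated from differences in score statistics.

Measure a cutoff for each of your programs without borrowing that factor. Take sequences of known SCOP superfamily, list all the profiles corresponding to each superfamily, and search the whole library with your production settings. Count hits to other profiles as negatives and rescore them. Then plot, for each program, the fraction of reported negatives passing at each E-value. If my suspicion is right, the curves should separate. Read each cutoff from its own curve at your chosen rate, say 1%, and test both on superfamilies that you kept aside.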